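The inhibitor PR-957 blocks β5i, one of the proteasome's cutting subunits, so the activity it removes estimates that subunit's contribution. However, a dose just sufficient for the most sensitive proteasomes leaves another β5i-containing subtype partly active, and the contribution reads low. Settings established on an easy target can overlook a harder one.

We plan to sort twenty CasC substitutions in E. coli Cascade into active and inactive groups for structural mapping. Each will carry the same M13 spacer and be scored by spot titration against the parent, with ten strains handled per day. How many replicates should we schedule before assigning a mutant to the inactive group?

The scoring is again established on the best performer, and replication cannot recover a response below the detection threshold. Weak mutants, like the overlooked subtype, could be misassigned every time, putting falsely essential residues on the map.

Plaques can conceal partial interference despite the parent's much larger effect on phage than on plasmids. That evidence is limited, but it favours changing the assay instead of adjusting a dose. Spend the replicates on transformation.

1. Induce cas and guide expression, then prepare at least three independent competent batches per strain, including parent and no-spacer controls.
2. Electroporate about 10 ng each of target, escape-mutant and empty plasmids. Escape and empty should transform alike.
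3. Calculate log10(empty/target efficiency) and subtract the no-spacer value.
4. Assign "inactive" only if the confidence interval includes zero and excludes a working margin of 0.5. Repeat ambiguous cases.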